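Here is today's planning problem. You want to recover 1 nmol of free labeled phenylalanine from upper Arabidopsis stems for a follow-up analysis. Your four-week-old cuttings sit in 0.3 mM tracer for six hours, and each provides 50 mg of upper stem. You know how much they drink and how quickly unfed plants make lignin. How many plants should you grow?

Most people subtract lignin demand from uptake and conclude that one plant will do. But the base appears to intercept Phe, and to consume it faster when fed. That calculation can overstate the upper pool a hundredfold.

Instead, divide the concentration in the bottom 2 cm by twenty to thirty, however uniform native Phe looks. Expect around 3 nmol/g. Multiply by 0.05 g and you have 0.15 nmol per plant, so you need about seven before extraction losses. The ratio has limited support, so check a few sectioned stems first.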